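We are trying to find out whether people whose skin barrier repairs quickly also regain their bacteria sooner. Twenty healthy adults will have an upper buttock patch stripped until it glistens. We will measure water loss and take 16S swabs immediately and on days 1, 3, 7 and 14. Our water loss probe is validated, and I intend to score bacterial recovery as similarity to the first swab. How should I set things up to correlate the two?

Fix the bacterial score first, because the correlation depends on it. Bacterial DNA at this site becomes undetectable at around 15 strips, well before skin glistens. Your first swab would probably fail or capture contaminants, so even people who recovered well could score badly. Take the deep baseline at about 10 strips and wound with 15.

1. Verify those depths locally, since support is limited and other groups report mixed results. Quantify 16S by qPCR following 0, 5, 10 and 15 strips, and select the deepest level that stays clear of blanks.
2. Devote one buttock to baselines. On day 0, outline three areas of roughly 2 cm² and give them 0, 5 and 10 strips, adjusted to your calibration. Sample each straight away with about 50 firm strokes of a moistened swab. Using each area once avoids disturbing a layer before you sample it.
3. Devote the opposite buttock to injury. Strip four unswabbed areas 15 times each, and assign one to each of days 1, 3, 7 and 14. Add a matching wound for the water loss probe, and confirm that it gives a measurable rise.
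4. Carry air-exposed swabs through processing. Even good baselines yield little DNA, so require each to exceed these controls, and test any pre-amplification for distortion.
5. Swab intact skin at follow-ups to see how much the community changes without injury.
6. Compute weighted UniFrac from every wound sample to that participant's surface and deep baselines. Avoid pooled references, because people differ more than depths do.
7. Choose a follow-up day in advance, and calculate Spearman correlations across participants between barrier recovery and each distance. Show both distance trajectories too.

Expect communities to look more like the deeper layers by day 14. A lingering distance from the surface need not mean failed recovery, as that return may take longer.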